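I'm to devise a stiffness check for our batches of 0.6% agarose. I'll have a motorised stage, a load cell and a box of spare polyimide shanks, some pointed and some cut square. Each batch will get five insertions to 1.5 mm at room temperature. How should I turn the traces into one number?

Most of each trace will come from material that is being broken. Resistance then depends on how it fails and how it grips the tool, so changing tools can mimic changing samples.

My square ends could make an ordinary batch look stiff, and I'd discard good gel. Sharp, thin shanks tend to cut straight cracks at almost constant force, while blunt ones can form cones and compress the gel, steepening the slope tens of times. Friction can make even a sharp probe's force climb. Labs get mixed results, so I need to see what ours does.

I'll keep to one pointed design, about 20° and 25 µm thick, at one speed, and fit slopes before and after puncture separately. The earlier slope is my candidate number, to be tested on gels of known stiffness. Before reading anything into the later one, I'll film pilots with DiI at 2 mg/mL in ethanol to reveal the cracks, and record withdrawal force to check friction.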